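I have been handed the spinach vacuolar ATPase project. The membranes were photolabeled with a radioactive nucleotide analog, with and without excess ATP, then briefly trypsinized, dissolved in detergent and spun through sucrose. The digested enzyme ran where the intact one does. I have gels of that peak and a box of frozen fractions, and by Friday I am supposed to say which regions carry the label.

Normal sedimentation doesn't tell me that everything stayed attached. Detergent could release a heavily labeled piece, and losing a tenth of the mass would barely move the peak. Evidence for such shedding is thin, so I'll check. I'll run every fraction and the pellet on gels, find the bands whose labeling ATP suppresses, and identify them by mass spectrometry, since other ATP-binding proteins may share the upper fractions. I'll also label and digest purified enzyme and load it directly, looking for labeled bands my peak lacks. Only then will I assign regions.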